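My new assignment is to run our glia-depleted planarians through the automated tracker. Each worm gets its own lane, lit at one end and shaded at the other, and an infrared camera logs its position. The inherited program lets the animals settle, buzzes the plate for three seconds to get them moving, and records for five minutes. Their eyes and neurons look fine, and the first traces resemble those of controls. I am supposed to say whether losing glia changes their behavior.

That buzz wakes them, but a glial deficit may surface only after prolonged activity. I need recordings on either side of a real load: 20 minutes of orbital shaking at 50 to 100 rpm, 25 to 30 centimeters below an LED, without warming. Controls get the same, and I will disable the settling period so the worms have little chance to recover. My readout is the knockdowns' change in distance toward the shade minus the controls' change, with negative values indicating impairment. These settings are thinly tested, so spare controls must pass first.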